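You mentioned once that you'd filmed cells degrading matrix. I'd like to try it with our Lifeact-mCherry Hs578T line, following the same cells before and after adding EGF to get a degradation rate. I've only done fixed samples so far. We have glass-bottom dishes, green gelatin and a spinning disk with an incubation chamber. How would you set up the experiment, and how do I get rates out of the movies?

I haven't filmed cells myself, but I'd record two hours of baseline, add EGF on the stage and follow the same cells for another three to four hours.

Coat the dishes as for your fixed assays. Starve cells overnight in 0.5% serum without insulin, then plate sparsely about three hours before imaging, so plenty of gelatin remains. Use phenol red-free medium, 37 °C, 5% CO2 and hardware autofocus, letting the dish settle for 30 minutes. At 60x, image 10 to 15 positions every 5 minutes with low laser power. Add prewarmed EGF to 25 to 50 ng/mL final, in about a tenth of the dish volume, without touching the dish. Run a vehicle dish, since rates can change with time alone, and one with 25 µM GM6001.

In Fiji, correct drift using the gelatin channel, divide by the first frame and normalise to cell-free regions to correct bleaching. Apply one threshold throughout, and measure cumulative dark area within all the territory each cell has covered, because EGF will make cells leave their holes behind. Fit slopes before and after addition in µm² per hour, then compare each cell's change against vehicle across three independent experiments.

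If holes deepen without widening, use integrated intensity loss instead. If baseline degradation is barely detectable, lengthen both windows and image every 10 minutes.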